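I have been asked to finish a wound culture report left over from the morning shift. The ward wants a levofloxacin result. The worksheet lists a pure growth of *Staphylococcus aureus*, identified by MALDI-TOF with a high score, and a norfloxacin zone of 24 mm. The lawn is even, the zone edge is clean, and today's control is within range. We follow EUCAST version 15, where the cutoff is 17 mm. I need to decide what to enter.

I should report levofloxacin as "susceptible, increased exposure" straight from the disc result. A passing zone can mislead when a species normally gives such large zones that resistant isolates still clear 17 mm. That happens in *S. pettenkoferi*, where about 36 mm is typical and a reading of 24 mm would send me to measure a levofloxacin minimum inhibitory concentration. My isolate is *S. aureus*, for which the screen is well validated and this diameter is ordinary. No extra test is needed, so I am releasing the report.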